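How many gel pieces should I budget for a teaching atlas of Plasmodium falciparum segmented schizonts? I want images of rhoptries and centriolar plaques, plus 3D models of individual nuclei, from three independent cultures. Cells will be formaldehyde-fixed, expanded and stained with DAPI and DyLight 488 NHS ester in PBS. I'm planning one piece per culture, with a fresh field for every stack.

Best answer. Bleaching from repeated imaging would be the common concern, but fresh fields take care of that.

Your budget assumes that one broad stain will serve two unlike purposes. Which features such a stain favours can depend on how it is made up, and replicating one recipe only repeats its blind spots.

PBS will give you the protein-dense organelles. It won't give good nuclear boundaries, so all three cultures could yield models with neighbours stuck together. Outlines of the red cell, parasite and nuclear membranes appear when the dye is in 3% BSA, though no one knows why.

Budget six pieces, two from each culture, which still makes three biological replicates. Stain one of each pair in plain PBS and the other in 3% BSA/PBS, using 10 µg/mL dye for 2.5 hours. Take organelle images from the first. For the second, subtract the NHS channel from DAPI, build surfaces and inspect for merges. Put the diluent in every caption.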